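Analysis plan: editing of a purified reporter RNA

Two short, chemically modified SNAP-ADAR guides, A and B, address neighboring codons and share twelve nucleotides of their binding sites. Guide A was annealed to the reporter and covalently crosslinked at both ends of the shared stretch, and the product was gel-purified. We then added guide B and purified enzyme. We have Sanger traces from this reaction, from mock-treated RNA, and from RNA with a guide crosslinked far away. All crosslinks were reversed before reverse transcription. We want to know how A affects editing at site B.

We will treat the shared stretch as occupied and test for ordinary steric competition.

That expectation can mislead when short SNAP-ADAR guides are free to come and go in cells. Such guides appear to leave after editing, so an overlapping pair can usually be tried in one transfection. Here, A was covalently attached throughout the reaction and could not make way for B.

For each replicate, we will calculate editing at site B from peak heights as G/(A+G), where A and G denote the bases. We will divide the yield with the overlapping crosslinked guide by the yield with the distant crosslinked guide, and report that ratio with its uncertainty. The distant guide is the reference because it shares the crosslinking treatment and also takes up enzyme. Mock-treated RNA will show how much those factors matter by themselves.

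A ratio clearly below one will be read as obstruction by guide A. If later experiments need efficient editing with a guide tethered nearby, we will separate the binding sites.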